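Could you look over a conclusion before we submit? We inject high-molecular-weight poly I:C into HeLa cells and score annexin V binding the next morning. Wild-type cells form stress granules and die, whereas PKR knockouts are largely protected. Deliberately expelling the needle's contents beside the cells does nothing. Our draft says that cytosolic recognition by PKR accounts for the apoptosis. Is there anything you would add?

That sentence would give PKR sole credit for killing that probably takes two pathways. Expect PKR alone to kill roughly half of HeLa cells. By arresting translation, it also drains cFLIP, freeing caspase 8 to respond to endosomal TRIF signalling. Your knockout removes both effects, and your expelled RNA leaves cFLIP intact, so neither control excludes endosomes.

1. Add TRIF knockouts and PKR/TRIF double knockouts. Score the same cells repeatedly between 3 and 24 hours, as an overnight reading can miss delayed death.
2. Before injecting, neutralise endosomes for six hours with 20 µM chloroquine, and in other dishes with 20 mM ammonium chloride. Confirm that G3BP1/TIAR granules persist.
3. Put gyrase B–PKR into your knockout, with a kinase-dead control. Compare 10 nM coumermycin, 5 µg/ml poly I:C in the medium, and both. Look for TRIF-dependent combined survival below the product of the individual surviving fractions.
4. Check for cFLIP loss and caspase 8 cleavage by blotting.

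Until then, leave the sensing compartment open in your draft, and name TLR3 only after deleting it.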